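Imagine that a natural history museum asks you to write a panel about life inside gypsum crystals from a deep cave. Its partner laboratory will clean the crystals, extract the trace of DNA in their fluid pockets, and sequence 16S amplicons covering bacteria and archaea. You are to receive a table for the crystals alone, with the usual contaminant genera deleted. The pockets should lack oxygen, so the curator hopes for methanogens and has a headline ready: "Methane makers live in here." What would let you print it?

That table won't be enough. In deep subsurface sequencing, you can run an extraction with no sample in the tube and still get methanogen sequences, perhaps from the laboratory itself. And what does deleting the usual genera do? It checks names against a list. A methanogen that isn't listed stays, whether or not it was ever inside a crystal. The lack of oxygen just makes you readier to believe it.

So ring the laboratory before work starts. Ask for a few empty extractions, some PCRs without template, and blanks opened in the cave. Above all, ask that these get the same reagent lots and the same archaea-detecting primers as the crystals. Have them sequenced even when the gel shows nothing. Then take the unfiltered table and compare counts, one exact sequence variant at a time.

If a methanogen appears in crystal after crystal and in none of the controls, write "probably live in here." If the blanks hold about as much of it, or the laboratory can't supply them, tell the curator to choose another headline.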